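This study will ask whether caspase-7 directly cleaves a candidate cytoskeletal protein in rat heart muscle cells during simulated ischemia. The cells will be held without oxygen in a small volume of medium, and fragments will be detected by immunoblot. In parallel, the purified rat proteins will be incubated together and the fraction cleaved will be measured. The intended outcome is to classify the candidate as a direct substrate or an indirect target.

The primary analysis will compare cleavage at pH 6.5 with cleavage at pH 7.4. Ischemic heart cells acidify, and a neutral assay alone can make a direct substrate look poor despite working controls. This happens with caspase-8 and gasdermin E, for which cleavage is markedly better at pH 6.5. Our pair may not share that preference, but the precedent is a reason to check before classifying it.

1. The buffer will contain 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Portions will be adjusted to pH 7.4, 7.0 and 6.5 at 37 °C.
2. As starting amounts, 2 µM substrate will be incubated with and without 100 nM caspase-7 at each pH. Samples will be taken at 0, 30 and 120 minutes.
3. Additional reactions at pH 6.5 will contain either a caspase inhibitor or substrate with the proposed cleavage-site aspartate changed to alanine. Both must abolish the fragment for us to assign the cut to that site.
4. Samples will be compared on one gel. The fraction cleaved will be the fragment signal divided by the sum of fragment and intact signals. Weak cleavage at every pH will prompt checks of enzyme activity, dose and incubation time.
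5. Intracellular pH will be measured during simulated ischemia. Caspase-7 and caspase-3 will be depleted separately, since they can yield identical fragments.
6. To ask whether the cellular response needs acidity, we will try 5 mM ammonium chloride during ischemia and 20 mM lactic acid alongside a non-acidifying death stimulus, confirming pH shifts and including each additive alone. If acidity is responsible, hydrochloric acid should mimic lactic acid and sodium lactate should not. These treatments also affect upstream signaling, so only the purified reactions will support claims about the cleavage step.

Every classification will state its pH. An indirect route will be considered only after cleavage has stayed weak across the pH series and the enzyme checks.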